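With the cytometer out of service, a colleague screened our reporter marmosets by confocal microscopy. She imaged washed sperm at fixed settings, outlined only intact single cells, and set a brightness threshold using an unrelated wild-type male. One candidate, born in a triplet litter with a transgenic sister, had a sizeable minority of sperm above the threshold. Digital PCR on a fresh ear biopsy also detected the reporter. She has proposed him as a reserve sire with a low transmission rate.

Neither measurement establishes that this male is a carrier. Marmosets exchange blood stem cells in the womb, so fresh skin can contain his sister's cells, and digital PCR will faithfully count her transgene. Microscopy locates the light on sperm but cannot show which DNA they contain. Sperm from a non-carrier can fluoresce, possibly because sibling-derived immune cells deposit protein on them. That mechanism is unproven, and the frequency of the effect is unknown.

Before listing him, test his sperm DNA by PCR alongside known positive and negative samples. Also culture his skin fibroblasts, freeze and thaw them, and grow them for at least five more days before testing for the transgene and a host gene. Treated cells from his sister should lack SRY, which checks that blood-derived cells have been depleted.

Accept him if both tissues are positive, and expect no transmission if both are negative. Resolve faint or mismatched results using purified sperm. Delete the low transmission estimate either way, because one inherited hemizygous insertion should reach half his offspring regardless of the image counts.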